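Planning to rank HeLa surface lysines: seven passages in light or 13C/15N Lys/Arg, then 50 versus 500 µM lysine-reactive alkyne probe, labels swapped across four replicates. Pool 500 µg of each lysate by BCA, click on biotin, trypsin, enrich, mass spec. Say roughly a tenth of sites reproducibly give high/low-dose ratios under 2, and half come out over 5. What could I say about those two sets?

Let's draw labelling as a saturating curve. A slow lysine gains nearly tenfold with tenfold more probe, while one already saturated at 50 µM gives a ratio near 1. With simple first-order kinetics, a ratio of 2 means roughly half labelled at the low dose, and 5 means roughly a sixth.

Could isotope or mixing errors move us between those sets? We would need a 2.5-fold skew. Seven passages should give near-complete incorporation, and BCA pooling errors are roughly 10 to 20%. Any isotope-specific bias, including arginine-to-proline conversion, reverses direction relative to dose when we swap labels. Borderline sites might cross a cutoff, but reproducible sites won't jump between classes. And because we compare each peptide with itself, protein abundance and ionisation efficiency cancel.

So we can call the tenth under 2 hyperreactive towards this probe, being about half or more saturated at 50 µM. The half over 5 are ordinary, less reactive lysines, far from saturation at that dose, and the remainder are intermediate. That ranking covers the sites we detected and reflects both accessibility and local chemistry. The low-ratio set gives us good candidates for functional or ligandable sites, though reactivity alone doesn't establish function.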